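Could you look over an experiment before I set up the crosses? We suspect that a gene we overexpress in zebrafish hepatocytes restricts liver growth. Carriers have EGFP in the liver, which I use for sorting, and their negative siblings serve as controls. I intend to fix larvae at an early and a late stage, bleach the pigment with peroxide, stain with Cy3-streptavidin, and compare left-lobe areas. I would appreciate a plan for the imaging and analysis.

Drop the bleaching, because you may need EGFP to find the carriers' livers. Streptavidin relies on biotin within hepatocytes, and affected livers can stain early yet go dark within a couple of days while controls remain normal. Cy3 alone would then overstate the growth defect.

1. Confirm that EGFP withstands fixation and methanol, or detect it with anti-GFP.
2. Process the genotypes together and photograph their left sides in both colors at both stages. Log EGFP-positive, Cy3-negative liver as its own phenotype.
3. While carriers still show both labels, trace each lobe separately in each. Average ln(EGFP area / Cy3 area) and exponentiate. Accept agreement if the confidence limits depart from one by much less than your expected effect and the discrepancy is unrelated to size.
4. Given agreement, report projected areas from EGFP for carriers and Cy3 for siblings at both stages. Without it, cross an independent liver reporter into both groups.
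5. Section several late carriers, since the substitution is thinly tested and EGFP misses cells that silence the transgene.

Should streptavidin label every liver completely at both stages, use it for everyone.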